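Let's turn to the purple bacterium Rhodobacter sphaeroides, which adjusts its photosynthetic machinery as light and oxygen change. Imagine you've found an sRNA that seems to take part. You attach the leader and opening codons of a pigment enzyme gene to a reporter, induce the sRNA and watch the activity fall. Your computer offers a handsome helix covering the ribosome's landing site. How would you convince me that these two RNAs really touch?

The same few bases of an sRNA can have two partners on one message. Think about what that does to our genetics. You mutate the sRNA, and both contacts break. You change the message to rebuild your handsome helix, and one contact returns. If repression takes both, you see no rescue, and you abandon a correct idea.

So the most valuable work comes before cloning. Take ten to fifteen nucleotides around your planned mutation and hunt for complements across the whole leader and into the coding region. Count wobble pairs. Hide the winning site from the program and ask again, then use your eyes. Keep the unimpressive matches, including those well away from the ribosome.

Say you find two sites. Draw both helices and circle the bases facing your mutation. Choose changes that restore pairing while protecting the Shine-Dalgarno core, the start codon and the local fold. Now build three reporters, repaired at the first site, the second and both. Two changes in the sRNA mean four in that last reporter.

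Add the original reporter, and give each one empty vector, normal sRNA or mutant sRNA. That's twelve combinations. For fold repression, divide the empty-vector activity by the activity with sRNA, always within one reporter, because editing a leader can change its output.

What might you see? If only the double repair obeys the mutant well and escapes the normal sRNA, both sites matter. If each single repair obeys both sRNAs, either site probably suffices. Notice that normal repression can survive the loss of a real site.

Finally, check the switch with gel shifts of the doubly repaired RNA against both sRNAs. To claim that two molecules bind at once, you must also measure stoichiometry.

We have too little evidence to say how often double repair is needed, and a clean single-site switch settles pairing. But a single-site failure remains inconclusive. When the search comes up empty or combined repair fails, turn to misfolding, faulty prediction or indirect action.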